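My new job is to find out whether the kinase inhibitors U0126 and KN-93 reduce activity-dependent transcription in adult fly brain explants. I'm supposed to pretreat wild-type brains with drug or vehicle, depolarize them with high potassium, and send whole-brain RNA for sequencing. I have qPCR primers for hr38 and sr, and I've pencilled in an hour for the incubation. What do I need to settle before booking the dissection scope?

The hour is the first thing to change. It works for optogenetic or thermogenetic firing, but after 60 minutes of KCl I'd have only about a twofold rise in hr38 and sr. Partial inhibition of that would be hard to see, and most of my induced genes would be stress genes. At 90 minutes I can expect nearly three times as many genes, with bigger changes for the drugs to act on.

I'll dissect 8–10 intact brains per condition from adults about a week old. My saline will contain, in mM, 108 NaCl, 5 KCl, 2 CaCl2, 8.2 MgCl2, 4 NaHCO3, 1 NaH2PO4, 5 trehalose, 10 sucrose and 5 HEPES, at pH 7.5 and 265 mOsm. After pretreatment, the brains go into the same buffer made with 28 mM NaCl and 85 mM KCl, still with drug or vehicle. I'll extract RNA 90 minutes later.

I need freshly dissected controls, plus brains held in normal saline throughout with each drug or vehicle. Against time zero alone, I couldn't tell potassium from time in the dish.

Before paying for libraries, I'll run qPCR for both markers after 0, 60 and 90 minutes in KCl or saline. Greater induction over saline at 90 settles it, while equally strong induction at 60 lets me keep the hour. If saline raises them just as much, I'll improve my handling or move to living flies. If nothing rises, I'll check the buffer and depolarization.

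Even at 90 minutes, I shouldn't expect the roughly hundredfold hr38 rise that ChR2-XXL gives in living flies, or the same gene list. I'll try interesting genes with a second stimulus to identify general activity responses, keeping any that fail as possibly specific to KCl.

So I'll book for 90-minute incubations and score each inhibitor by how much it reduces the KCl-over-saline induction seen with vehicle.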